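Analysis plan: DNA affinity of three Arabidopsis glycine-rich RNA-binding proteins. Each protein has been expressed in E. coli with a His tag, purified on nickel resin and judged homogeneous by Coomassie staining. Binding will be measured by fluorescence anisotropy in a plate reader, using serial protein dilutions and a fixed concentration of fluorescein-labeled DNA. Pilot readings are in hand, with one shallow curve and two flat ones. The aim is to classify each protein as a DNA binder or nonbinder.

Every protein will be measured as a matched pair, RNase-treated and mock-treated, before any classification. Host RNA can withstand even boiling in SDS and gel purification, so nickel resin cannot be assumed to remove it. Fitting the pilot curves directly could label an RNA-occupied protein a nonbinder.

Digestion will start at 0.5 units of RNase A and 20 units of T1 per 500 ng protein (37°C, 30 minutes), reduced to the lowest effective dose. Paired aliquots will be equally old.

A treated sample will qualify only if it remains soluble, shows no RNA on a stained gel, and has an A260/280 of about 0.5–0.7 once digestion products are removed. Failing samples will be repurified by anion exchange, or by on-column 4–8 M urea washes and refolding, then rechecked.

Control wells will contain probe alone, each protein sample alone, and probe with every carryover level of RNase, which can itself bind DNA.

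Binding will require a dose-dependent anisotropy rise unexplained by these controls. Because evidence for masking comes from qualitative gels, we assume no effect size and will report both curves.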